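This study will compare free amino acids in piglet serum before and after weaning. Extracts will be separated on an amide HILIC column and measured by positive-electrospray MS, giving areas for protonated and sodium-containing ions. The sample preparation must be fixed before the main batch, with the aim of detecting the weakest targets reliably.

Pooled serum will be prepared in triplicate with and without cation-exchange cleanup. Smaller sodium adducts will not be required, because in human plasma on amide columns this cleanup shrinks the sodium cluster more than tenfold while enlarging [M+2Na−H]⁺ for most amino acids eluting after sodium. That rise is not established in piglet serum.

Sodium removal will be assessed at m/z 226.95. Benefit will be assessed from each target's absolute [M+H]⁺ and [M+2Na−H]⁺ areas, taken separately. If the cluster shrinks and targets improve, cleanup will be adopted even if adducts rise. Otherwise, precipitation alone will be used.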